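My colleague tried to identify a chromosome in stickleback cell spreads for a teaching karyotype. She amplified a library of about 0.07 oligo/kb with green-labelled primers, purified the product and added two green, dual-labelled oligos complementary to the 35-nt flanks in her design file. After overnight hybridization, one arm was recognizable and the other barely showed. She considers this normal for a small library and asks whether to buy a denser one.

A paint like this gets its signal from both strands of the PCR product, each bound to its own chromosomal strand. The design file shows only one. The other carries reverse-complement flanks, which her secondaries cannot bind, so it contributes only its primer dye.

Before replacing the library, she should complete the set of four secondaries. These are both flank sequences and both reverse complements, shortened by 2 nt on the genomic side and labelled green at each end. She should put about 1 µL of a 10 µM premix and 1 µL of probe into 18–20 µL total hybridization mix, denature it all together and leave it on the denatured slide overnight at 37°C.

Mixing complementary oligos looks wasteful, but the extra binding sites should outweigh losses to pairing. The ceiling rises from an average of three dyes per strand to five. Converting the product to single strands is unlikely to improve on that.

Support comes from limited plant work, so she should photograph the weak arm with zero, two and four secondaries at matched exposure. Stretches without oligos will remain unpainted.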